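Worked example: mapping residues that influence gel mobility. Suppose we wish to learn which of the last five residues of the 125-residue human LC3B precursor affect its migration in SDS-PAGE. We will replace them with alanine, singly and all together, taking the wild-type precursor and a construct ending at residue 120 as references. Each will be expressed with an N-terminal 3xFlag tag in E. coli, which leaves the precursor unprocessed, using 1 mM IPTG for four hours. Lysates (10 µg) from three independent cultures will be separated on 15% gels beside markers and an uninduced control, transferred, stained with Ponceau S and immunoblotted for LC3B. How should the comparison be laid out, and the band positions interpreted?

Residues 121 to 125 are Met-Lys-Leu-Ser-Val, so there are eight constructs: five single mutants, the five-alanine mutant and two references. The tail adds only about 0.6 kDa, but mobility also depends on SDS binding, charge and residual structure. The longer protein therefore need not run more slowly, and positions must be judged against the references. E. coli does not lipidate LC3B, so a faster band is not LC3-II.

Could the acidic 3xFlag tag confuse the comparison? It adds roughly 3 kDa and will slow the protein, but all eight constructs carry the same tag, at the opposite end of a denatured chain from the substitutions. Differences between lanes can still be assigned to the tail, and the two tagged references show how much separation is available.

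Run each culture set on one gel, with the precursor and truncated references on both sides of the mutants so that a curved front cannot pass for a shift. Run far enough to separate the references clearly. Use the markers for approximate size, Ponceau S to check loading and transfer, and the uninduced lane, where the band should be faint or absent, to confirm its identity. Measure each band's centre relative to the neighbouring references and accept shifts that recur in all three cultures.

A single mutant that runs with the precursor shows that its side chain can be replaced by alanine without a detectable effect. One that moves towards the truncated reference identifies a contributor to the tail's effect, with a complete shift indicating a dominant contribution. If only the five-alanine mutant shifts, the residues act collectively. If even that mutant stays with the precursor while the truncation differs, tail length matters more than sequence. The residues that individually influence mobility are those whose replacement reproducibly moves the band away from the wild-type precursor.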